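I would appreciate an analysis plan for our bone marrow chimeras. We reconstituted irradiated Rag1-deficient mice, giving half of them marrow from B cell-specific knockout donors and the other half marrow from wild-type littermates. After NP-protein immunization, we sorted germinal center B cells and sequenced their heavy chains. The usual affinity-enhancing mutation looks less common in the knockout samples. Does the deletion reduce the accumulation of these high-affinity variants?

You can test that by comparing the two groups as they stand. A wild-type baseline becomes doubtful in chimeras when both genotypes occupy the same germinal centers, because competition for help can change selection among the wild-type cells too. Each of your recipients received one kind of marrow and makes no mature B cells of its own. Your control cells therefore never faced knockout competitors, and no additional control mixes are needed.

For each mouse, divide the number of sequences carrying the mutation by the number of usable sequences from the relevant V gene. Plot one point per animal. Estimate the knockout minus control difference with a confidence interval, including experiment as a block. Keep the mouse as the replicate, since sequences from one animal can be clonally related. If sequence counts vary widely, use a binomial model that allows for variation between mice.

An interval lying below zero supports the reading you propose, which is that deleting the gene in B cells lowers the frequency of this variant at the time you sampled.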